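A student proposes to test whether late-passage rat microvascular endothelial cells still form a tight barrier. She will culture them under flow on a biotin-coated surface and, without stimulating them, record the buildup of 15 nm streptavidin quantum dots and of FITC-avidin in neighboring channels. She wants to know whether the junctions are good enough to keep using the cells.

In this assay, baseline apparent permeability is around fourfold greater for dots than for the smaller avidin.

**1. Would a higher dot value condemn her cells?** No. Sound monolayers also reverse the order expected from size.

**2. Would it show that dots crossed?** No. They may cross, but attachment or retention within cells could look identical.

**3. What should decide the matter?** Avidin offers a workable test, since leaking junctions speed its deposition along cell borders. She should report dots apart, as apparent permeability, and keep the cells if avidin's rate and pattern match early-passage controls.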